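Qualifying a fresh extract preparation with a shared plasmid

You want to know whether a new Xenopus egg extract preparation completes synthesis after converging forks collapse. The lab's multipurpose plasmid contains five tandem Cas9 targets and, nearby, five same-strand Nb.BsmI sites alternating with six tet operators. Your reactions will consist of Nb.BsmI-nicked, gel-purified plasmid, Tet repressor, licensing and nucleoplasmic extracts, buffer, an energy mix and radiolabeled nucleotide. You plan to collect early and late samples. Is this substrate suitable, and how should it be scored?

The substrate is suitable. When five tandem targets are nicked by Cas9 H840A in egg extract, converging forks collapse efficiently but give no detectable completion of synthesis, which could make a good preparation look defective. Your reactions contain no Cas9, so those targets are just plasmid sequence. The breaks will come from five enzyme-free, repressor-protected nicks, which give nearly complete collapse and control-level synthesis in this system. Follow the usual procedure.

1. Prebind the nicked, purified plasmid with about 36 μM Tet repressor for one hour. Include 5 μM repressor in the nucleoplasmic extract mix. This inhibits resealing before the forks arrive.

2. Prepare a matching reaction without repressor as the no-collapse control.

3. License both samples, then start replication with nucleoplasmic extract in the presence of the radiolabel.

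4. Run early samples undigested. Measure the linear monomer signal L and circular monomer signal C, and calculate the collapsed fraction as f = 2L/(L + C). Take care with background subtraction, because an inflated f looks like repair later on.

5. At 120 minutes, purify and digest the products. Divide the signal of the fragment spanning the nicks by that of a control fragment, then divide by the same ratio from the no-collapse reaction. Repair often deletes repeats, so allow for shorter versions of the spanning fragment.

6. Calculate the value expected without repair, 1 − f/2, and adjust it for replication efficiency. With nearly complete collapse, this is about one half. Score against that value, since breaks can disappear without detectable synthesis.

Use the shared plasmid as it is, and accept the extract if the normalized signal rises clearly above the no-repair value to about the control level.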